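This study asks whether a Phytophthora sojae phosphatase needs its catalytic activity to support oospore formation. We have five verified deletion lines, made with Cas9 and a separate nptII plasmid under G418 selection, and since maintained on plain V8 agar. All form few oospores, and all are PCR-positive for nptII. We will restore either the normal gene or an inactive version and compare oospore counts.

Select both alleles on G418 again, using a recipient that has completely lost nptII transcript and resistance. The positive PCR does not require a change of marker. The resident gene often falls silent without drug, and fresh nptII still confers resistance. Partial silencing, however, lets many untransformed colonies through, and these could be mistaken for failed rescue.

A recipient must meet three criteria:

1. It shows no growth on 50 μg/ml G418, alongside wild-type and resistant controls.
2. RT-PCR detects actin but no nptII transcript, while detecting both in the resistant control.
3. Its protoplasts, given no plasmid, regenerate well without drug and yield no colonies on G418.

Evidence for reuse is limited, so no criterion will be waived.

Both alleles will carry synonymous changes at the original guide sites and be delivered with fresh nptII plasmid. Oospore comparisons will include only single-zoospore lines with the correct replacement and transcript comparable to wild type during oospore formation. Otherwise, an absent or silent allele could falsely suggest that catalysis is required.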